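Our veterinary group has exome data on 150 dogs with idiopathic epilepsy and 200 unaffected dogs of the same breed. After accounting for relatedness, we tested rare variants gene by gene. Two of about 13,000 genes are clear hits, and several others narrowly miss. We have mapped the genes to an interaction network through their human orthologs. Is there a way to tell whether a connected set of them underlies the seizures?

Two hits are no reason to stop. Causal genes often rank well without reaching significance, and HotNet2 can pick out the connected ones, provided you put them on its input list.

1. Convert the complete set of p-values to Benjamini–Hochberg q-values.
2. Select mapped genes with q below 0.5. That generous threshold is intentional.
3. If the count is under 20, as it generally is, select the first 20 mapped genes by p-value.
4. Set their heat to −log p, with zero for the rest of the network.

List length makes the biggest difference. Conventional significance sacrifices sensitivity and can leave too few genes to run. Going down to rank 50 or 100 lets chance neighbors in, and precision can fall below half. Local FDR inflection points vary too much to trust.

Present all four δ outputs, highlight the stable members, and judge each on its carriers. Mention either hit separately if it stands alone. This guidance rests on simulated exomes, so test it in your dogs by rerunning the entire pipeline with label permutations that respect relatedness.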